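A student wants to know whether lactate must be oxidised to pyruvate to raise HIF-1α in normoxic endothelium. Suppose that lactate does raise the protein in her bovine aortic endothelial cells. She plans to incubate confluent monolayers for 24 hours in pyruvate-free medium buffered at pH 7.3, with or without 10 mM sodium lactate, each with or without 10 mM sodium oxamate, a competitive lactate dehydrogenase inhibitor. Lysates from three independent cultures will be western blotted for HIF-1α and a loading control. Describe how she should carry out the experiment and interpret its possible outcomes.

Let's draw the four conditions as two pairs, lactate versus control without oxamate, and the same comparison with it. What else differs? The double treatment carries 20 mM extra sodium salt, roughly 40 mOsm. That is unlikely to erase a clear response, and we can balance every condition with NaCl.

Could oxamate suppress the response just by being another monocarboxylate? Competition for lactate entry would not cancel against oxamate alone, because that control has no added lactate to exclude. But oxamate is a weak competitor at these transporters, and it would have to keep most of the lactate out for 24 hours. Slowing entry modestly should barely change the level eventually reached, so this is an unlikely explanation.

Oxamate also inhibits the cells' own conversion of pyruvate to lactate, which could shift basal HIF-1α. We therefore compare each lactate treatment with its own baseline, checking that the cells remain healthy and the bands unsaturated.

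The design is sound, so we run all four conditions from each culture, matching glucose, serum, medium depth and final pH. After 24 hours we lyse immediately on ice with protease inhibitors, since HIF-1α turns over within minutes. We blot with a bovine-reactive antibody, include a cobalt-treated positive control, and normalise to loading. If lactate raises HIF-1α alone but adds little with oxamate present, the likeliest outcome, we have good evidence that oxidation through lactate dehydrogenase is required. Restoring the response with pyruvate would further implicate pyruvate rather than NADH. Partial suppression suggests partial dependence or incomplete inhibition. An unchanged response favours an oxidation-independent route, provided we confirm that oxamate inhibited lactate oxidation. If oxamate alone raises HIF-1α strongly, a ceiling could hide the response, and we would turn to LDHB knockdown.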